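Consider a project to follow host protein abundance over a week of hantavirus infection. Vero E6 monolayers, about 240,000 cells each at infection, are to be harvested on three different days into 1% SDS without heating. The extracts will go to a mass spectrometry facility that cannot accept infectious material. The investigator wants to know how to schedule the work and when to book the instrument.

Before fixing a delivery date, validate the exact lysis protocol on infected cells. Hantavirus-infected monolayers can remain infectious after 30 minutes in unheated 1% SDS, for reasons that are unknown. A test on virus stock cannot settle the matter, since SDS, 1% Triton X-100 and 8 M urea can each pass on free virus and fail on cells.

First choose the treatment to be tested. Begin by removing the medium and applying 100 µl of 0.5% NP-40 substitute per monolayer for 30 minutes at room temperature. Although gentler than SDS, this leaves no detectable Tula, Andes or Hantaan virus in Vero E6 monolayers. Its suitability for this analysis is not established, so agree on detergent cleanup with the facility and try it on uninfected cells. Settle the complete buffer and cell load now, because inactivation cannot be assumed when either changes.

Next, treat the heaviest infected sample of the time course in triplicate. Prepare two controls: infected cells treated with PBS, and processed uninfected lysate spiked with a little virus. The second is needed because retained detergent might suppress growth.

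Dilute the reagent about 25,000-fold over two rounds of 100-kDa ultrafiltration. Culture the retained material on about 240,000 fresh cells for 7–9 days, test the supernatant by immuno-plaque assay, and passage negative cultures further.

Negatives count only if both controls grow virus, and virus in any treated replicate rejects the protocol. Since survivors multiply in culture, the outcome is pass or fail and gives no fraction killed. After a failure, try adding heat if the analysis permits, or change reagent, and retest. The heating needed for lysates has not been established.

Allow over two weeks for validation, with room for a repeat. Hold all extracts in containment as infectious, and schedule delivery only after a pass and biosafety approval of those conditions.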